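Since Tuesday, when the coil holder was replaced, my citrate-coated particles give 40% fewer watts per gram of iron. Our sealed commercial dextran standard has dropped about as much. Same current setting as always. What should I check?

Check the sample height first, because the new holder has probably put the vial in a weaker part of the field. A sealed standard dropping by the same amount points to the setup, so your particles are very likely fine. Heating goes roughly as field squared at modest amplitudes, so a field just 20 to 25% lower would do it, and that is easily lost toward the end of a short coil.

I would work through these in order:

- Center the liquid. The middle of the liquid column should sit on the axis, halfway along the windings. Run the standard at several heights, 2 to 3 mm apart, from the same starting temperature. If the old value returns, fix that height with a spacer and you are done.
- Look at the probe and insulation. A changed probe depth, a missing foam sleeve or tighter contact with the holder can all lower the apparent heating. Compare the cooling curve with one from before Tuesday. Faster cooling means more heat loss, so restore the insulation or air gap.
- Compare the actual current and frequency with your records. The same setting may give a different field if the turns were spread or a connection was disturbed. Inspect both with the power off and the capacitors discharged.
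- Check what the holder is made of. Metal fittings or carbon-filled plastic can absorb power and distort the field, so replace them with unfilled PEEK or PTFE.

If the cause is still unclear, refit the old holder if you can, or measure the field at the sample position with a small pickup loop and oscilloscope. A low field points to the position, coil or drive, while a normal field at the usual frequency points to the temperature measurement.

Once the standard is back within its usual scatter, rerun everything measured since Tuesday. Rescaling is only approximate, because the two kinds of particle may depend differently on field.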